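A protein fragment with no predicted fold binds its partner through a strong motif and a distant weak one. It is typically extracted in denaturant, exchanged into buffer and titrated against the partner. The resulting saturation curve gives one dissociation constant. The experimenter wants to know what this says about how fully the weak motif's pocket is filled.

Start with the two bound states that contribute to the curve. In one, only the anchor is attached, with dissociation constant Ka. In the other, both motifs are attached. Let J be the ratio of the second population to the first, and neglect binding by the weak motif alone.

The titration counts both states, so the overall constant is Ka/(1 + J). The fraction of complexes with a filled pocket is J/(1 + J). As J approaches zero, occupancy vanishes, yet overall affinity merely settles at the anchor's value. A respectable curve can therefore accompany an almost empty pocket.

J depends on how the motifs are positioned. If local structure does that job and fails to re-form after denaturation, J falls while Ka stays put.

The procedure follows from this. Purify cold, without urea or guanidine, and prepare a weak-motif deletion identically to estimate Ka. Measure both affinities without washes. Then test occupancy directly by displacing a pocket-specific fluorescent probe. Good cooperation gives a competition constant near the overall constant.

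How often denaturation lowers J is unknown, and truly flexible linkers should be unaffected. Check any denatured batch against native material by competition.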